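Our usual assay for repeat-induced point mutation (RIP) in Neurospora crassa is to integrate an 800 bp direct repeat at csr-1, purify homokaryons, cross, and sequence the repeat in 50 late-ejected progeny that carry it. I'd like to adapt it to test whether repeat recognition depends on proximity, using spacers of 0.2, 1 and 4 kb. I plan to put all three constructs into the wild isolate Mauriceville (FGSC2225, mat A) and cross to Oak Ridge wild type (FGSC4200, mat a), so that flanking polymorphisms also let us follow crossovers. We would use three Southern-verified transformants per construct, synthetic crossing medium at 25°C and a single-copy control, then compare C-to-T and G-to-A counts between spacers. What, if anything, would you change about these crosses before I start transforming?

Your spacer comparison is well protected in most respects. The repeat and locus are constant, the Southerns should exclude extra copies that could trigger RIP themselves, and using late spores throughout controls for the rise in RIP with ejection time. Since you sequence the same repeat in each case, the longer spacers don't add target bases, and the parental polymorphisms you want lie outside it.

The larger change is the strain carrying the repeat. RIP acts in the haploid parental nuclei before they fuse, so your constructs would be detected and mutated in a Mauriceville nucleus. That makes Mauriceville the host of the assay as well as a source of markers. RIP efficiency can vary with genetic background, and nothing you describe establishes how well this isolate mutates a repeat as short as 800 bp. You can't assume that the Oak Ridge partner would make up a shortfall.

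Would sharing the background across all three spacers cancel this out? It would if the reduction were modest. But if RIP were weak, most progeny could have no mutations at any spacing, and you would be unable to tell whether proximity matters. Three transformants would all share that problem, and the single-copy control wouldn't diagnose it, because it should be unmutated anyway.

You also don't need to take that risk to follow crossovers, since the flanking polymorphisms are equally informative whichever parent carries the construct. Mauriceville could still influence RIP as the mating partner, but that can be checked with one construct.

I would therefore swap the roles, putting all the constructs into Oak Ridge FGSC4200 and crossing to untransformed Mauriceville. As the one precaution, sequence progeny from the 0.2 kb cross first, and confirm that the counts are high enough, against your usual assay, for a decline to be measurable before you sequence the rest.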